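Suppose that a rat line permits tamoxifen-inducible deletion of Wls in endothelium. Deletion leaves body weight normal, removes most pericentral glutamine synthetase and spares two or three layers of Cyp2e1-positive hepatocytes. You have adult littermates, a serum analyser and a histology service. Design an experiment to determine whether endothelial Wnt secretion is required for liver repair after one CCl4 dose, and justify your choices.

**Model answer.** The description tempts us to treat possession of a component as proof of a response. Where the response has additional requirements, that inference errs on the optimistic side. Human B cells illustrate this: a truncated receptor lets them register the cytokine IL-13 within minutes, while weakening the changes due the next day.

Here the component is Cyp2e1 and the response is necrosis. We might expect a thin band to give a thin lesion, and interpret intact tissue a week later as proof that repair needs no endothelial Wnts. However, mice with prior endothelial Wls deletion can be undetectably injured despite such a band, perhaps through inadequate CCl4 activation. Rats may or may not follow them. Even among mice, other zonation mutants are only partly protected or not protected, so initial injury must be measured in each genotype.

The design should therefore injure first and delete second. Give CCl4 on day 0, followed by tamoxifen on three successive days, piloting deletion efficiency in rats. Include identically treated Cre-only animals and both genotypes without CCl4. Measure ALT/AST on days 1 and 2, with necrosis scored in a subset. Provided that these match, compare architecture and zonation around days 5, 7 and 15.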